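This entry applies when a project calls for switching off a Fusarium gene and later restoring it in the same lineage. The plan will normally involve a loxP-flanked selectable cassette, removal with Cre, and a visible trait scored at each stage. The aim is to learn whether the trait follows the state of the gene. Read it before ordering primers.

1. **Insert just upstream of the start codon, beginning at 7 bp.** This is the key decision. A short intron looks safe, but the loxP scar left there can substantially impair function even with all splice signals preserved. An upstream scar allows much better recovery. This is known for a Fusarium graminearum pigment gene, so regard a scar in other genes as a possible partial loss of function.
2. **Confirm integration and loss of the trait, then single-spore purify twice.** Leftover wild-type nuclei could imitate recovery.
3. **Treat protoplasts with Cre, alongside a no-Cre control, and select for cassette loss.** The control reveals background growth.
4. **Run a three-primer PCR.** It distinguishes wild-type, disrupted and excised alleles, which selection alone cannot do.
5. **Grow equal plugs of excisants, wild type and disrupted parent together.** Results differ between labs, so your gene needs its own comparison of onset and intensity.
6. **Keep excisants that perform like the wild type.** Expect the trait to be largely restored, and rebuild at another site or by scarless replacement when it falls short.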